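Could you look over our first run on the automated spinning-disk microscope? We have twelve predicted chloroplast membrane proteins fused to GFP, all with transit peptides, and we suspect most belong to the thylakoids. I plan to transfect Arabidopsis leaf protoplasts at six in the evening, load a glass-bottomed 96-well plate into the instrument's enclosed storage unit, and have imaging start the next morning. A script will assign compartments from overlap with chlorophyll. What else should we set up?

The most important change is to incubate a duplicate plate in light. Inside that dark enclosure, a thylakoid protein can be imported yet remain in the stroma, and your script would misclassify it. Insertion may need the stronger proton motive force of illuminated thylakoids. That explanation is unproven, and evidence for the light requirement is narrow, so check each candidate as follows.

1. Raise donor plants on a reversed cycle of 12 hours light and 12 hours dark. Your overnight incubation then falls in their day, giving more healthy cells.
2. Co-transfect each fusion with an inner envelope marker, since poor chlorophyll overlap could mean either envelope or stroma. Prepare separate cells expressing a soluble stromal marker.
3. Wash, resuspend in W5, and divide every sample between two matching plates.
4. Hold both at 22 °C for 12 hours, one in darkness and one under growth chamber lamps. Start with the plants' growth intensity, as no optimum is known. Load the lit plate only when imaging is due.
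5. Image roughly 16 cells per construct per condition, unmixing GFP from chlorophyll if your instrument allows it.
6. Calculate Pearson correlations against chlorophyll and the envelope marker. Expect chlorophyll values around zero for stroma and 0.7 for thylakoids. Envelope proteins should correlate weakly with chlorophyll and strongly with their marker.
7. Compare plates. Where a fusion shifts onto chlorophyll in light and the stromal control does not, assign its destination from the lit plate. Where they agree, use either.

If a plate has already spent the night in storage, illuminate it for five hours and image again. This rescue is less well documented, so confirm it with the paired plates. Adding cycloheximide as illumination begins tests whether existing protein moves.

Have the script report thylakoid association, because establishing insertion takes biochemical tests.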